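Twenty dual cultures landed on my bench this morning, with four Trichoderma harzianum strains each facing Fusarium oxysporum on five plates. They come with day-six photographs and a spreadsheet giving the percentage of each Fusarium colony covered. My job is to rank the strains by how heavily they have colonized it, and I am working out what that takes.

A photograph records only the top of a colony. Trichoderma can enter Fusarium along the agar or pack more mycelium into one area, so strains tied in this spreadsheet could still differ.

My ranking needs Trichoderma DNA totals. I'll harvest each entire Fusarium colony, bottom layer and overgrowth included, because a plug could miss the invasion. I'll extract a known fraction of the homogenate and run absolute qPCR with a standard curve, targeting a Trichoderma-specific single-copy gene. Then I'll scale each reaction back to its whole colony and rank strains by mean log10 copies.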